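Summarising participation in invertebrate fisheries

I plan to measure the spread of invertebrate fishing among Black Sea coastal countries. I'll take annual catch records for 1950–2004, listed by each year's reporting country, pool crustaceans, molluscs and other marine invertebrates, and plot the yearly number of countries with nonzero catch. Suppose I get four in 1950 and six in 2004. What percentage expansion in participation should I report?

Let's put the arithmetic on the board first. Going from four to six gives two divided by four, or 50%. For that to measure the spread of fishing, we need a country to mean the same unit at both ends of the series, so let's write down who was on the coast.

In 1950 we have Bulgaria, Romania, Turkey and the Soviet Union. In 2004 we have Bulgaria, Romania, Turkey, Russia, Ukraine and Georgia. Our four is therefore four out of four, and our six is six out of six. Because the records follow each year's reporting country, the Soviet breakup in 1991 turns one coastal reporter into three, even if the same boats keep working the same grounds. How much of the increase could that explain? It adds two countries, which is all of it. On the plot, we might well see a step around the time separate reporting began.

Could there still be real expansion underneath? There could, if the Soviet catch in 1950 came from only part of its coast, but a single national total cannot tell us that. Our measure is also already at its ceiling in 1950, and it scores one tonne the same as ten thousand, so it cannot register later growth in grounds, species or landings.

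We should therefore report no change in participation on constant boundaries, rather than a 50% expansion. Merging Russia, Ukraine and Georgia into one former Soviet unit gives four of four in both years, which is 0% growth, with every coastal state participating at each endpoint. Let's redraw the whole series with those four units. To find out whether the fishing itself spread, we would need Black Sea catches by port or fixed stretch of coast, with tonnage to show whether it intensified.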